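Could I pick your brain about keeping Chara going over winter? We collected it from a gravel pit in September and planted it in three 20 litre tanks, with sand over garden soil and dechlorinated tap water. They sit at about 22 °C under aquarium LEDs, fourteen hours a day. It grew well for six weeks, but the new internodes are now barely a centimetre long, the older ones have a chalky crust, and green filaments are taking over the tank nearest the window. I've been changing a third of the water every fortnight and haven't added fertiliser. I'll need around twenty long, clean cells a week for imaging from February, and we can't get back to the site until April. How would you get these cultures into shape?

I'd cut the light first and restart one tank from your best tips now. Too much light is the likeliest common cause, since it keeps internodes short, favours filamentous algae and drives the photosynthesis that deposits chalk. The crust is calcium carbonate, which is harmless but bad for imaging.

- Move the tanks away from the window, or cover their sides. Give ten to twelve hours of light at about half the present intensity, aiming for roughly 10 to 20 µmol photons per square metre per second. Your temperature is acceptable, though 18 to 20 °C would help slow the filaments.
- Restart the window tank with 2 to 3 cm of unfertilised, low-nutrient soil under 3 cm of washed sand. Let it settle for a week, then plant rinsed tips from the cleaner tanks, each with three or four nodes, burying at least one node.
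- If your tap water is hard, mix it equally with deionised water and keep up the fortnightly changes. Old crust will mostly stay, so judge by the new growth.
- Wind filaments out on a toothbrush, and avoid fertiliser and algicides. Chara is very sensitive to copper, so run the tap before collecting water.
- Thin the other two tanks and remove decaying shoots, but leave their sediment alone as insurance.

You should see longer new internodes within three or four weeks. If the replanted tank recovers and the others don't, the old sediment is probably exhausted or has soured, so replant them one at a time. If none improves by early January, ask a lab that cultures Chara australis for a starter. It is also much easier to image if your species has corticated internodes, which look striped under a hand lens.

For twenty cells a week, aim for about a hundred healthy shoots and harvest the tanks in rotation, replanting the tips. Cut cells a day or two before imaging and rest them in artificial pond water under dim light.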